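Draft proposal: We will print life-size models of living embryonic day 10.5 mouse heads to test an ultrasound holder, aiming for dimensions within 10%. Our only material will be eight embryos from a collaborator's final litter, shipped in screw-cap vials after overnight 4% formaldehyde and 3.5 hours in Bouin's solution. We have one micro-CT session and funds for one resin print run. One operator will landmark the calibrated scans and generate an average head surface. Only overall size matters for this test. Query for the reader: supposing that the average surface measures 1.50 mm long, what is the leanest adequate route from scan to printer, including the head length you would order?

Start by following two heads, the living one you want to copy and the one that reaches the scanner. The second has spent a night in formaldehyde, several hours in acidic Bouin's solution, and then time in transit. At this age a head is mostly watery tissue around fluid-filled brain cavities, with no skeleton to hold its size, so that treatment is likely to shrink it considerably, although laboratories report mixed results on this.

Your measurements would not reveal this. All eight embryos had the same treatment, so they could agree closely and all be too small. Calibration only ensures that the fixed head is measured correctly, and you have no fresh embryo for comparison.

Other errors matter less. One operator might misplace a landmark by a few hundredths of a millimetre, which is only a few percent. The litter may be slightly advanced or delayed, but it still represents real embryos of that age. Local distortion is unimportant when only overall size counts, and a fine resin printer should hold dimensions well within your tolerance.

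We therefore have to estimate the shrinkage. For such soft tissue in these fixatives, my judgement is a loss of roughly 20 to 25% in length, putting the living head at about 1.9 to 2.0 mm. A 1.95 mm print is within 10% of any true length from 1.77 to 2.17 mm, which covers shrinkage of about 15 to 31%. An uncorrected print passes only if shrinkage was 10% or less, a much poorer bet.

Enlarge the average surface uniformly by a factor of 1.30, export it as a closed mesh, and order heads 1.95 mm long in your one print run. Describe that size as including an estimated allowance for fixation shrinkage. I am confident that enlargement is needed, but only moderately sure that this factor lands within 10% of life size.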